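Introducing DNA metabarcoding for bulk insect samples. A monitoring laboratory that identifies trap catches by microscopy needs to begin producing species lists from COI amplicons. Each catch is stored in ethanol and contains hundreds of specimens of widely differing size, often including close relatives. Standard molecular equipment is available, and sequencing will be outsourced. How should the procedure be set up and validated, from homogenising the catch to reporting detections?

I would use size-sorted homogenisation, a short COI amplicon and duplicate PCRs, validated against your own microscopy.

Drain and dry each catch, remove any vouchers, and sieve at about 4 mm so large insects don't swamp small ones. Grind the fractions separately, digest with proteinase K at 56 °C, and combine lysates in a fixed ratio favouring the small fraction before column purification. Bleach equipment between catches. If specimens must survive, use a gentle non-destructive lysis, accepting poorer recovery of hard-bodied taxa.

Amplify about 10 ng with BF3/BR2 (418 bp), starting at 50 °C annealing and 25–30 cycles, then add unique dual indexes in a short second PCR. Order 2 × 300 sequencing at roughly 200,000 reads per catch. For degraded material, the shorter fwhF2/fwhR2n amplicon works better. Include extraction blanks, PCR blanks and a mock community in every batch.

Denoise with DADA2, remove chimeras and sequences with stop codons or frameshifts, and match against a curated regional BOLD library. About 98% identity is a starting point for species names, but report relatives sharing barcodes as groups.

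Validate on mocks containing tiny specimens and close relatives, plus 20–30 catches already identified by microscopy. Use these to measure missed and false detections and set read thresholds. Report species found in both replicates above blank levels as present, without converting reads into counts, and confirm surprising records independently.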